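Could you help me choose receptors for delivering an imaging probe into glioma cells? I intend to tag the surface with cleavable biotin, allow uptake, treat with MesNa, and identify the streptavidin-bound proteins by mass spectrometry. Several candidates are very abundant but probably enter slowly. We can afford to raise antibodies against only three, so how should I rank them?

Ranking raw intensities could reward receptors that stay outside, because surface biotin that escapes MesNa counts as uptake. The amount varies between labs, so measure it in never-warmed, stripped cells and compare it with uptake.

If it matters for your slow candidates, cover it with free streptavidin on intact cells and wash thoroughly before lysis. This works in HeLa cells, so confirm that your own background drops while corrected uptake holds. Either way, subtract an identically processed, never-warmed control's peptide areas before ranking. Choose your three from those clearly above background.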